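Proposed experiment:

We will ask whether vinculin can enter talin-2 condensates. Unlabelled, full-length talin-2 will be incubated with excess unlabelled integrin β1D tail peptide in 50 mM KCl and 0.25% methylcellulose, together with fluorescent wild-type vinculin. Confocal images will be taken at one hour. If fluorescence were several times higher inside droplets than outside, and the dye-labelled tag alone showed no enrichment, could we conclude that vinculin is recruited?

Reviewer's comment: Bleed-through from talin is the obvious worry, but only vinculin carries a dye.

The design also resembles those in which overlapping restraints hold a system inactive, so that lifting one seems ineffective. With talin-2 and vinculin alone, either of vinculin's two head–tail contacts prevents condensation. Even N773A/E775A fails there unless K944Q, R945Q and K1061Q are added.

That requirement applies when vinculin must itself engage closed talin. Here the excess integrin peptide opens and condenses talin-2, and such droplets do take up wild-type vinculin. The proposed result would therefore mean what it appears to mean, that vinculin is recruited.

Proceed with the wild-type protein, with no activating substitutions. Image at one hour as planned, and report the ratio of fluorescence inside and outside the droplets.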